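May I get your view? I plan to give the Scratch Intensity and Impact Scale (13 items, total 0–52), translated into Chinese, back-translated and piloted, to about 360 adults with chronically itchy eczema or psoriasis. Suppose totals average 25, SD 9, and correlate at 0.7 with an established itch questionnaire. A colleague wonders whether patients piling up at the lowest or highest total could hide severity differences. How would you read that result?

The concern can be sized by comparing the spread of scores with the room available. A mean of 25 with an SD of 9 lies about 2.8 SD above the floor and 3 SD below the ceiling. A roughly bell-shaped distribution would put about one patient in 360 at each extreme. The conventional threshold for a floor or ceiling effect is 15%, or 54 patients at one end.

Normality is not essential to this argument. If 15% scored zero, they alone would contribute about 94 to the variance, exceeding the observed total of 81. The same proportion at 52 would contribute about 109. Even 10% at one end would require nearly everyone else to have very similar scores, which is implausible here.

Individual items could still saturate while the total does not, but this would have to affect many items to erase severity differences. The central mean, substantial spread and strong correlation give no indication of that.

The result therefore reads as good convergent validity, with no material floor or ceiling effect in this population. A correlation of 0.7, with a rough 95% interval of 0.64–0.75, suits related but distinct constructs such as scratching and itch. Reporting the percentages scoring 0 and 52 should answer the colleague.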